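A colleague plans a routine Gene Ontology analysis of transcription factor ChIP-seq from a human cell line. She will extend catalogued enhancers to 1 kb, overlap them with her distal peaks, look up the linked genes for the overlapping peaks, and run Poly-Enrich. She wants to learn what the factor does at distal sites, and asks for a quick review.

Two changes are needed. Most importantly, the lookup silently discards distal peaks with no supported link. That seems tidy, but a map's significant advantage over simple nearest-gene assignment appears only when such peaks fall back to the nearest gene. Second, once they do, the 1 kb extension worsens enrichment results much more frequently than it improves them. She should restore the catalogued boundaries, use links wherever available, and assign all remaining distal peaks to the closest transcription start site. With those edits, the analysis should go ahead.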